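Boil bacterial spores and they release dipicolinic acid, which can be estimated by ultraviolet absorbance. A mutant with almost none may still give a high reading, because unidentified substances absorb at that wavelength. A more specific assay, using terbium fluorescence, exposes the deficiency.

In brain imaging through a mouse's cleared skull, fluorescence is taken to report neuronal calcium. Running can brighten and then dim the image independently of calcium. Blood absorbs the light, and the initial brightening possibly comes from vessels constricting.

In each case, part of the specimen affects the target's wavelengths and is mistaken for the target.

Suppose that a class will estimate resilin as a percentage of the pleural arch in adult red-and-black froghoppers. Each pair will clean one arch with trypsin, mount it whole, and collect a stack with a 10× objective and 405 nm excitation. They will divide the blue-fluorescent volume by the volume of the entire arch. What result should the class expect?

Match the parts before predicting.

| Part | Spores | Brain | Arch |
|---|---|---|---|
| Target | Dipicolinic acid | Calcium | Resilin |
| Reading | Ultraviolet absorbance | Green fluorescence | Blue fluorescence |
| Intruder | Other absorbers | Blood | Chitinous cuticle |
| False impression | Normal content | Neural response | Extra resilin |

Because cuticle also emits blue under 405 nm light, the percentage will tend to be too high, by an unknown margin. Agreement among pairs would offer no reassurance, as all share the bias.

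The remedy most resembles the terbium assay, since autofluorescence can't adequately separate the arch's materials and resilin needs a different signal.

- Stain overnight with 0.01 mg/ml Acridine Orange in PBS containing 1% Triton X-100.
- For resilin, excite at 488 nm and collect 520–580 nm, using an unstained arch to set the offset.
- For cuticle, excite at 405 nm and collect 410–465 nm.
- Divide the dyed volume by the combined volume, counting each voxel once.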